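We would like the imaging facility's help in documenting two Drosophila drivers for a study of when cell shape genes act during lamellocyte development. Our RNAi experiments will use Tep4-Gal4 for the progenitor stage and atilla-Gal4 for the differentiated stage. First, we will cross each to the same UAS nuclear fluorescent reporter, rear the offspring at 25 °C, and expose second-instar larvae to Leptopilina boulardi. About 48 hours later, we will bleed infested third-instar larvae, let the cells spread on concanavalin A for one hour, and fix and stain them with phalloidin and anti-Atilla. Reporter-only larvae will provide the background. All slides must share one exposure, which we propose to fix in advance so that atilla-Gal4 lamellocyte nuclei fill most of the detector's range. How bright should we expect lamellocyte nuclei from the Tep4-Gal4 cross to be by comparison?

Nuclear brightness depends on how much mature fluorescent protein has accumulated by fixation. Using the same reporter and temperature removes two sources of difference between the crosses, and reporter-only larvae account for autofluorescence and leaky expression. Anti-Atilla and phalloidin identify lamellocytes independently of either driver. Spreading may flatten nuclei, but it should do so equally in both crosses, and one hour adds little time for the signal to change.

The harder issue is how long the reporter outlasts the promoter activity that produced it. Even if Tep4 transcription stops as a progenitor commits, existing Gal4 continues to drive the reporter for a while, and ordinary nuclear fluorescent proteins can persist for a day or more. Lamellocytes collected 48 hours after infestation have differentiated within that interval, many much more recently. Division would dilute their inherited protein, but mature lamellocytes divide little, if at all. Meanwhile, atilla-Gal4 starts only during differentiation, so its reporter has had limited time to accumulate and mature. The supposedly inactive driver could therefore give the brighter nucleus.

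Not every cell need inherit that signal. Lamellocytes arise both from lymph gland progenitors and from circulating or sessile haemocytes, whose histories of Tep4 expression may differ. This favours a broad distribution, possibly including negative cells. Nor does the proposal establish that Tep4-Gal4 is silent in lamellocytes after infestation.

An exposure that nearly fills the detector with the atilla-Gal4 signal could consequently clip the brightest Tep4-Gal4 nuclei, making unequal signals look alike. Persistence also matters for the later experiments, because knockdown begun in progenitors may continue in differentiated cells. Bright nuclei alone would not distinguish that carryover from continuing driver activity.

The facility should expect many Tep4-Gal4 lamellocyte nuclei to be clearly fluorescent, plausibly as bright as the atilla-Gal4 nuclei and sometimes brighter. Signal above background is likely, while the ratio is quite uncertain. The shared exposure should be fixed only after viewing a pilot slide from each cross, leaving headroom above whichever is brighter.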